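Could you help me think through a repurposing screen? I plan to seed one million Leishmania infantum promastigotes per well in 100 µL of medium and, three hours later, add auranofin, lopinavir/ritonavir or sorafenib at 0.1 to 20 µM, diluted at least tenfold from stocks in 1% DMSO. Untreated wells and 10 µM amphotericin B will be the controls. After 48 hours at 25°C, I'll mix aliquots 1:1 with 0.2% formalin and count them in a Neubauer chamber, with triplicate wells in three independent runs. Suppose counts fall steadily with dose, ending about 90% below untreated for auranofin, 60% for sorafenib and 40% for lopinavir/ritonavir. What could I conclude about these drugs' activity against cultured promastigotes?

A Neubauer count responds to the number of recognisable parasite bodies. It falls when cells divide less or disintegrate, so the question is whether anything besides the drugs could produce that fall.

DMSO is one candidate, since the untreated wells lack it and its concentration might rise with dose. However, stocks in 1% DMSO diluted at least tenfold give no more than 0.1% in the well. Promastigotes generally tolerate that, with appreciable inhibition needing roughly 1% or more. If the drugs were inactive, counts should stay close to untreated across the range. A shared solvent effect also would not explain three such different endpoints. A matched vehicle well is a cheap addition, but solvent is not a credible explanation for losses of 40 to 90%.

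Activity could also be hidden. Formalin removes motility as a sign of life, so dead but intact parasites may be counted. In addition, the starting density is ten million per mL, and untreated cultures may approach their plateau within 48 hours, letting slowed cultures partly catch up. Both effects would tend to understate activity and shift potency estimates, but neither would create a steady dose response from an inactive drug.

Provided amphotericin B behaves as expected, the results would show that all three treatments reduce promastigote numbers in a dose-dependent manner, with auranofin the most effective at 20 µM, followed by sorafenib and then lopinavir/ritonavir. Half-maximal inhibitory concentrations can be estimated for the first two under these conditions, while that for lopinavir/ritonavir should be reported as above 20 µM. Counts below the seeding density would indicate net cell loss, but otherwise separating killing from growth arrest needs a washout and regrowth test. Activity against intracellular amastigotes remains a separate question.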